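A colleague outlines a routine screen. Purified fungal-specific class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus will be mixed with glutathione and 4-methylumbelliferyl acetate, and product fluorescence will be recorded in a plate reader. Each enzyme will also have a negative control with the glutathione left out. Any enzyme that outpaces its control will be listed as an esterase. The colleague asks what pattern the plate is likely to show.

Review: Expect some of the negative controls to be active. These enzymes slowly hydrolyse the ester without glutathione. Adding 5 mM speeds up certain isoforms but makes others undetectable, so the proposed rule would discard real esterases.

Please treat zero and 5 mM glutathione as two separate assays. Glutathione also cleaves the substrate, so prepare an enzyme-free blank for each and subtract its initial slope from that of the matching enzyme wells. List every isoform that clearly beats its blank in either assay, and reject only those that fail both.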